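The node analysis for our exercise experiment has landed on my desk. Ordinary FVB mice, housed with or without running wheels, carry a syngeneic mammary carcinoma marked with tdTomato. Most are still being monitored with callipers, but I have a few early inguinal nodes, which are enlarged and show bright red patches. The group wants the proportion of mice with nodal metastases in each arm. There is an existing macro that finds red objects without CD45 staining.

A quick run of that macro could label metastasis-free mice as positive and flatten any effect of exercise. With an intact immune system, tdTomato from the primary builds up on follicular dendritic cells. They are stromal, so a CD45 filter keeps them. Swelling doesn't prove spread either.

Above all, I need to see those networks. I'll order CD21/35 to mark them and IgD to map the follicles, then mask the web-like red signal that follows bright CD21/35. Measuring that area separately will tell me how far the macro would have misled us, which is useful because false-positive rates haven't been established.

Since most mice are still alive, I can arrange collection at one tumour size, logging weight and day. I'll take a minimum of three spaced levels, with CD169 and LYVE-1 on adjoining sections for macrophages and lymphatics.

Someone else can code the slides. I'll count marker-negative, intact cells with a DAPI-stained nucleus and red throughout the cytoplasm, taking z-stacks near follicles. The cutoff for a positive mouse gets written down first.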